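Can a signal stand still while the thing it measures grows? It can when bacteria are cultured in brown wood hydrolysate. The cells add cloudiness but can also lighten the liquid, probably by degrading its components, so optical density understates growth. An uninoculated blank misses this, as does any blank that omits the process altering the background.

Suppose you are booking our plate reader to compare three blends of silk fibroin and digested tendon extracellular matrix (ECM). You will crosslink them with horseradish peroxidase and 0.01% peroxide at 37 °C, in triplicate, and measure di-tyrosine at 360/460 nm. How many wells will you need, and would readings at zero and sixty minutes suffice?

Here too, the reaction may change the backdrop against which it is measured. ECM's own fluorescence corresponds to the brown colour, and a no-peroxide well to the uninoculated blank. Meniscus ECM dims for about ten minutes with both reagents, more deeply with more peroxide. We suspect the same of tendon, in which case two readings could understate crosslinking.

Microbiologists can spin out their cells and read the liquid, but your blend needs parallel wells. Allow triplicates of each blend, silk alone and each ECM concentration alone, all with both reagents, plus ECM without enzyme for drift. Book the whole hour, reading before peroxide, immediately afterward and every five minutes. If ECM dips, zero it at its minimum and the others at the start. Then compare each blend with its summed components, without assuming that they will match.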